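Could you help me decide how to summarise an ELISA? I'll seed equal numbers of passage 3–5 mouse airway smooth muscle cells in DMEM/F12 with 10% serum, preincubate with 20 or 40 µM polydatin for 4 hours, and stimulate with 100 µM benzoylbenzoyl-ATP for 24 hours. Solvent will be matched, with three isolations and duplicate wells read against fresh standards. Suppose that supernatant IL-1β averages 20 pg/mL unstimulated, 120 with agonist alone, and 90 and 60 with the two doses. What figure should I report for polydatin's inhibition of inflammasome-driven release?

The agonist raises IL-1β by 100 pg/mL above baseline. With polydatin, the increments are 70 and 40 pg/mL. If those reductions proved misleading despite matched solvent and good standards, the likeliest unseen step would be the 28 hours in culture, since equal seeding does not guarantee equal numbers of healthy cells at collection.

To explain the results entirely, polydatin would have to remove or disable about a quarter of the cells at 20 µM and half at 40 µM. That is unlikely for this comparatively mild resveratrol glucoside at these concentrations in 10% serum. Membrane damage would also tend to spill IL-1β precursor into the medium, working against an apparent inhibition. Modest slowing of growth is more plausible, but even 10% fewer cells would only move the higher-dose estimate from 60% to roughly 53%. A viability reading on the same wells would document this, though it is unlikely to overturn the result.

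The other unseen step is how the cytokine reached the medium. Benzoylbenzoyl-ATP activates P2X7, an established route to NLRP3 activation, so an inflammasome contribution is reasonable. However, a supernatant ELISA cannot distinguish reduced precursor production from reduced processing or export. This limits any claim about where polydatin acts, while leaving the measured reduction in release intact.

The figures to report are 30% inhibition at 20 µM and 60% at 40 µM, described as inhibition of agonist-induced IL-1β release after subtracting the unstimulated baseline. Calculate them within each isolation and give the mean and spread across the three, alongside the raw concentrations. The uncorrected reductions of 25% and 50% include basal release and so understate the effect on the induced response.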